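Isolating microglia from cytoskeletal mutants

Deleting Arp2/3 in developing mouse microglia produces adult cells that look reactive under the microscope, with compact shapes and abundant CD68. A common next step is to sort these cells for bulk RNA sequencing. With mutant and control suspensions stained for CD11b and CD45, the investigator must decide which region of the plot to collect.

Collect across the CD11b range. These microglia can remain CD45-low while separating into CD11b-high and much dimmer populations, so moving the gate upward, as inflammation would suggest, is unjustified. Even the standard gate risks discarding the most altered cells.

Start with live CD45-positive singlets and remove events bearing CD3, CD19, Ly6C or Ly6G. Locate CD11b background with a fluorescence-minus-one tube. If the CD45-low band contains two populations, sort each separately. The pattern is not established across models, so confirm CD11b loss in sections, identifying cells by IBA1 validated against PU.1.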